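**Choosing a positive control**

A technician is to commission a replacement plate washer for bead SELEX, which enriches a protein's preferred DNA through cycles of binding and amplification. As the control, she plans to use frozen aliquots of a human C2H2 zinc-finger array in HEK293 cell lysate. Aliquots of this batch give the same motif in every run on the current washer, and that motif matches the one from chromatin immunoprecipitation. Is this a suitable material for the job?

Yes. Protein source matters when a human C2H2 array has yet to give a motif in bead SELEX. There, HEK293 lysate works less than a fifth of the time, against about half for wheat germ extract, so new arrays are best started in wheat germ.

This batch, however, already delivers a reproducible motif backed by an independent assay. Sequence preferences agree closely between sources that work, so remaking the protein would gain nothing. The technician should thaw her aliquots and commission the washer as planned.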